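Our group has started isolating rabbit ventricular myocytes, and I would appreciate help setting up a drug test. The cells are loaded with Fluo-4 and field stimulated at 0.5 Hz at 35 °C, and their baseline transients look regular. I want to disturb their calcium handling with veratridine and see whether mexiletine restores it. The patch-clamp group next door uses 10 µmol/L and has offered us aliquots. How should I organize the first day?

Spend it finding the dose, beginning near 20 nmol/L. Your neighbors control voltage and dialyze sodium. In your beating cells, a few persistently open channels can add sodium with each beat and drive calcium loading through sodium/calcium exchange. Their dose could be a hundredfold or more too high, leaving hypercontracted cells that nothing can rescue.

The nanomolar starting point rests on limited mouse evidence, and your species and pacing rate differ, so titrate at your own temperature and bath calcium. Choose cells without spontaneous activity, image continuously at 20 Hz or faster, log the stimuli, and count peaks that fall between them. Allow several minutes per dose. Step up slightly if the rhythm stays regular, and go lower with fresh cells if they progressively shorten. Settle on a dose that sustains extra peaks without killing cells.

Then record baseline, veratridine, veratridine plus mexiletine, and veratridine again in each cell. Give each treatment more than two minutes and count its last 50 seconds. Suppression is 1 − (mean count with mexiletine)/(mean count with veratridine alone). Events should return when mexiletine is withdrawn.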